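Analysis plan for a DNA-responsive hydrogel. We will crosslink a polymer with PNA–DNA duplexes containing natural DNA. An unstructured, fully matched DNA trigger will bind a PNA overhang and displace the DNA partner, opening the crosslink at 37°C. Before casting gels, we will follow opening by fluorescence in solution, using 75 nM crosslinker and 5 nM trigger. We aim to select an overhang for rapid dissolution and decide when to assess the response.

**Design.** The default toehold will be ten bases. We will not assume the six-base plateau of room-temperature all-DNA reactions. In one unstructured sequence family, PNA–DNA displacement at 37°C accelerates through ten bases and only approaches 10⁵ M⁻¹s⁻¹, probably owing to both strong PNA–DNA pairing and the higher temperature. A short toehold assessed early could make a working crosslinker appear unresponsive.

**Sampling.** Time to 90% reaction is 2.3/(kC), where C is the crosslinker concentration. Planning values for the rate constant k of 10⁵ and 3 × 10⁴ M⁻¹s⁻¹ give about 5 and 17 minutes. Triggers pairing with six, eight and ten bases will be followed beside a trigger-free control for at least an hour, and until each signal stabilizes.

**Outcome.** We will subtract the control and compare times to 90% of the final signal. Dissolution will be timed separately, since it also depends on diffusion and network structure.

**Decision.** We will cast gels with ten-base toeholds unless a shorter one opens at least as quickly, and set their assessment time from the measured dissolution curve.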